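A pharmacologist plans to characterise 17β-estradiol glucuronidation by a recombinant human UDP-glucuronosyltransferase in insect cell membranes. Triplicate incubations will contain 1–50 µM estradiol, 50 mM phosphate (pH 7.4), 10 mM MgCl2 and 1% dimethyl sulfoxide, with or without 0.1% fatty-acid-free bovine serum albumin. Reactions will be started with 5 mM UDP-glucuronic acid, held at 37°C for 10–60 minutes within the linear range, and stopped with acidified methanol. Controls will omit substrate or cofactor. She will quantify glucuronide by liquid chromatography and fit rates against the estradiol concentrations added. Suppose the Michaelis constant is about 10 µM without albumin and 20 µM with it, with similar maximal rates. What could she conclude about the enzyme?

An estradiol molecule entering the albumin incubation meets about 15 µM of a protein that binds it reversibly. Within seconds it is exchanging between albumin, water and membrane, and while on albumin it is unavailable to the enzyme. The fit nevertheless counts it as substrate throughout.

To double the apparent Michaelis constant, albumin need only halve the free concentration. A rough association constant of 30,000 to 100,000 per molar leaves about 40 to 70% free at low estradiol concentrations, so binding could explain much or all of the shift. Adding more estradiol overcomes the loss, leaving the maximal rate similar, as observed. Albumin may also remove inhibitory membrane fatty acids, so a real fall in the unbound constant could be hidden.

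She can conclude only that albumin doubles the apparent constant expressed as added estradiol. The likeliest cause is substrate sequestration, and the result does not show that the enzyme's affinity or efficiency has fallen. She should measure unbound estradiol across the concentration range in both mixtures, for example by equilibrium dialysis with membranes but no cofactor, and refit. If albumin halves the free fraction, the enzyme's constant is essentially unchanged, while a larger reduction would mean that albumin actually lowers it.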